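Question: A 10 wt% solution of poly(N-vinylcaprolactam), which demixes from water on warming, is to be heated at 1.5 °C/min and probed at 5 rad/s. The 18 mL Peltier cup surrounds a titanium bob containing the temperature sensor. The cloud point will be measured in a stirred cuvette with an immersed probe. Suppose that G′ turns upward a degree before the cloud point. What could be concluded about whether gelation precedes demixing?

Model answer: The argument rests on a small difference between two thermometers, one of them separated from a sample whose temperature is changing. On a steady ramp, reading minus true temperature is about the rate multiplied by the sample's lag time minus the sensor's. That quantity can have either sign.

The cuvette probe touches its liquid, whereas the rheometer sensor waits for heat to cross the solution and enter the bob. An extra delay of 40 seconds would make it read 1 °C low, enough to make simultaneous events look sequential. It is therefore unsafe to argue that lag could only have narrowed the gap. Fast heating can lower the apparent onset of poly(N-isopropylacrylamide), possibly in this way, but the evidence across laboratories is mixed and this polymer needs its own test.

The order remains open until fresh portions have been run at several rates between 0.2 and 2 °C/min, with the offset checked by a thermocouple in the solution. The onset from the slow-rate plateau should then be compared with a slowly measured cloud point. Even a surviving gap may show only pre-gel association. To establish that gelation comes first, isothermal sweeps must show tan δ becoming independent of frequency below the cloud point.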